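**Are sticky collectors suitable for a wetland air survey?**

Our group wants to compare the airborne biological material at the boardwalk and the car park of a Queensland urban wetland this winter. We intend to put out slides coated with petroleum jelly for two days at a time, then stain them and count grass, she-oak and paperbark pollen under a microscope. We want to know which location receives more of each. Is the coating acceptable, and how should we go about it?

**Best answer**

Yes, greased slides suit this job.

Coated collectors deserve a second look when the aim is metabarcoding wild vertebrates from the air. There, small paraffin gauzes with their best extraction kit give about half the taxa of larger, differently mounted dry cotton extracted with DNeasy Blood & Tissue, although the paraffin itself hasn't been shown to be responsible. You will be recognising grains by eye, with no extraction or PCR, so follow the ordinary procedure.

1. Label clean slides with the location, position and date, and mark the same counting area on each.
2. Spread a thin, even film of jelly over that area. Thick smears make focusing difficult.
3. Carry the slides in a closed box. Keep a coated slide unexposed on each trip to reveal pollen picked up during preparation.
4. Set several slides at each location, face up and at the same height, beneath identical rain shields with open sides. Avoid putting them directly under flowering branches.
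5. Expose both locations over the same two days, noting the times and weather. Repeat on several dates.
6. Bring the slides back in a slotted box so that their faces touch nothing.
7. Add warmed glycerine jelly containing basic fuchsin, lower a coverslip and allow the stain to develop.
8. Count along evenly spaced traverses at about 400× magnification, checking identities against reference slides. Record paperbark-like grains as Myrtaceae where you can't separate them from their relatives.
9. Divide each count by the area examined and the exposure time to get grains per square centimetre per day.
10. Compare the locations date by date for each pollen type, showing the spread among slides.

Report the figures as deposition rates, since the slides don't sample a known volume of air. Go ahead with the petroleum jelly as planned.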